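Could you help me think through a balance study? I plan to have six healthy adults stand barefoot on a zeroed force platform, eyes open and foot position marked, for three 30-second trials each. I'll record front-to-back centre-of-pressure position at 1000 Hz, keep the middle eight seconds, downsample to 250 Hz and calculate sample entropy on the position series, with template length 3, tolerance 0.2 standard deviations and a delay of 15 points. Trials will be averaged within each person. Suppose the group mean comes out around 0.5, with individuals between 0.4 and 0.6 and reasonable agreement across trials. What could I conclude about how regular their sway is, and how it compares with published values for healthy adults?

You could conclude that these six people have similar, reasonably repeatable sway regularity under your settings. You could not call 0.5 normal, high or low against published values unless the methods match.

A value of 0.5 means that sequences matching for three points also match at the fourth about 61% of the time. Whether that is impressive depends on how far ahead the fourth point lies, which is where sampling rate matters. Your 15-point delay at 250 Hz is 60 ms, whereas a one-point delay at 100 Hz is 10 ms. Position changes much less in 10 ms, so identical sway would give considerably lower entropy. That shift could easily exceed your whole range of 0.4 to 0.6. All your participants share the settings, so comparisons among them are fair.

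Keep the raw 30-second recordings and reprocess them to match each study you want to compare with, including its sampling rate, delay, filtering, record length, template length and tolerance.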